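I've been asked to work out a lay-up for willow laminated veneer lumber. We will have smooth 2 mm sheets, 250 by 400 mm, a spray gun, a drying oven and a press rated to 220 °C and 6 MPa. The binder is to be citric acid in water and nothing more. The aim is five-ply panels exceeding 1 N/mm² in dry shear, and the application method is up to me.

I needn't fret about equipment, since that press comfortably covers the heat and pressure this chemistry calls for. My real decision is how to distribute a reagent that makes the substrate bond to itself. By habit I would wet both sides of a joint, but that habit assumes I am laying down a film of glue. If the surfaces themselves must touch and react, a second application has no guaranteed benefit.

Here the reacting material is the willow's lignin and carbohydrate. I know that poplar with a full coat of acid on both faces delaminates badly, while it bonds well with one face left bare. The evidence is only qualitative and the cause unknown, so I can only suspect the same of willow. Still, following habit could make me reject a usable timber.

I'll begin with one treated face against one untreated face. That means 13.4 g of 50% solution on top of each of four sheets, with nothing on the fifth. I'll mark them, dry for six hours at 60 °C, stack them treated side up, and press at 180 °C in stages peaking at 3 MPa. Since this is a different species, I'll also make replicates with 6.7 g on each mating face and with 13.4 g on each, dried and pressed identically. Cut edges and shear tests should tell me whether willow cares about placement, dose or neither.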